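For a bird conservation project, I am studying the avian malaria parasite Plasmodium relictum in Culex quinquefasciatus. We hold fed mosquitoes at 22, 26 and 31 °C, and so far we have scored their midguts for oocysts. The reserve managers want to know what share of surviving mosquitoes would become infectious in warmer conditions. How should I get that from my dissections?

Add salivary gland dissections, because oocysts can establish and still fail in the heat. For Plasmodium falciparum in laboratory Anopheles gambiae, nearly all oocyst carriers become gland-positive at moderate temperatures, yet only a small minority do at 30 °C. Your species may have a different threshold, so do not borrow those values.

At each temperature, sample glands until prevalence flattens. Give the managers that plateau, and divide it by oocyst prevalence to estimate conversion. A low ratio reveals losses after establishment, whereas prevalence that is still rising means you should keep sampling.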